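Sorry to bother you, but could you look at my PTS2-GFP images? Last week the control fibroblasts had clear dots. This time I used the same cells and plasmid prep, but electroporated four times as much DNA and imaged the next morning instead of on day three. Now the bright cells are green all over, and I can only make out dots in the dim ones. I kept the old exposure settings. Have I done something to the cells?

Your cells are very probably fine. With four times the DNA, the bright ones are making more PTS2-GFP than they can import, and they've had less time to clear it from the cytosol. The dots in the dim cells show that import works.

The old exposure may also be saturating the camera, so check that first by shortening it until no pixels are clipped. If dots appear, they were simply hidden. Then image the same dish on day three, when the haze should be fading, although the brightest cells may stay green.

Next time, return to the original DNA amount and timing, and score cells within the same modest brightness range across samples. If even dim cells turn diffuse, stain for PMP70 to check the peroxisomes and repeat with a fresh culture.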